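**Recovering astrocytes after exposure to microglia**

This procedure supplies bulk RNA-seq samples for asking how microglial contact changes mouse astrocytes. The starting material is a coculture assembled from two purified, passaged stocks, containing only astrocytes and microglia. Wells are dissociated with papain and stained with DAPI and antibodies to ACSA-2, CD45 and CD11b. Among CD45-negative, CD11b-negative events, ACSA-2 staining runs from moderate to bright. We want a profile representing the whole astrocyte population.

A sorted bulk profile arises from the RNA in every collected event, whether that event is a whole cell or a fragment. In suspensions of adult mouse brain, ACSA-2-intermediate events bring in neuronal and endothelial RNA despite viability, singlet and lineage gating. Those preparations call for collecting only ACSA-2-high cells.

These wells contain only astrocytes and microglia, so there are no neurons or vessels to supply that RNA. The ordinary gate above background is appropriate. Restricting it to the brightest cells would cost yield and could bias the profile.

1. Prepare a fully stained sample, single-colour controls and an ACSA-2 fluorescence-minus-one (FMO) control, using Fc block before staining. The controls establish compensation and background, and blocking reduces antibody binding to microglial Fc receptors.
2. Filter the suspension and keep it cold, to limit clogs and further changes in expression.
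3. Gate cells on forward and side scatter, then select singlets by pulse area and height. This removes small debris and most attached pairs.
4. Keep DAPI-negative events, because cells with damaged membranes often contain degraded RNA.
5. Exclude events positive for CD45 or CD11b. Microglia are the one unwanted cell type present.
6. Set the ACSA-2 threshold with the FMO and collect everything above it, both moderate and bright. This retains astrocytes across their range of staining.
7. Reanalyse a small aliquot sorted into buffer to confirm purity, and sort the sequencing samples into lysis buffer to preserve their RNA.
8. Use the same digestion time and gating criteria for all conditions, including astrocyte-only control wells, so that handling does not imitate an effect of contact.
9. After sequencing, confirm strong astrocyte markers such as Slc1a3 and Gfap and very low microglial markers such as Aif1 and C1qa. Then proceed with the planned differential expression analysis.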